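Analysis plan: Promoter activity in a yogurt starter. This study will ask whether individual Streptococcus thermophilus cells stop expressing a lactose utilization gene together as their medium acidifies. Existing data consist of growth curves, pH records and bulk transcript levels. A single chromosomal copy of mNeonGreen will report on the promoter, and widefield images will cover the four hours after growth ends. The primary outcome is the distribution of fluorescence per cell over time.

We will screen ssrA degradation tags for visibility first, then adopt the mildest one that decays enough within four hours. Defaulting to ASV could cost us the signal. In the related S. pyogenes, it leaves single-copy mNeonGreen nearly invisible, whereas the supposedly stable LDD variant stays visible and roughly halves in three hours. That evidence is limited and may not transfer between species.

We will therefore compare LDD and ASV versions of the S. thermophilus tag with untagged and promoterless controls at one locus. Any construct that does not clearly exceed the promoterless control during growth will be rejected. Brightness will be observed directly, because decay rates can predict it poorly.

For the remaining constructs, we will block translation with 100 µg/mL spectinomycin, subject to susceptibility, alongside water controls. Background-subtracted fluorescence will give k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.

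The block will be repeated at arrest at matching pH, since acidity can affect fluorescence as well as turnover. Continued expression will be inferred only where untreated cells retain more signal than blocked cells.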